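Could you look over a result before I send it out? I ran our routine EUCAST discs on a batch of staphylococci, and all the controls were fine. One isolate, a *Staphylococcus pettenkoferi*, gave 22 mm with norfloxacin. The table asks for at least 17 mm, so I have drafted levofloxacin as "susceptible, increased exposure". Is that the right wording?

Leave levofloxacin pending and measure its minimum inhibitory concentration first. Your isolate is about 14 mm below the 36 mm typical of *S. pettenkoferi*. Zones start so large in this species that resistant isolates can clear 17 mm comfortably. Under EUCAST version 15, a result above 1 mg/L means resistant, which you should confirm by a second method. Above 0.001 up to 1 mg/L, your wording stands. Do likewise for other passing zones below roughly 30 mm, checking that unvalidated trigger against your own paired results for this species.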